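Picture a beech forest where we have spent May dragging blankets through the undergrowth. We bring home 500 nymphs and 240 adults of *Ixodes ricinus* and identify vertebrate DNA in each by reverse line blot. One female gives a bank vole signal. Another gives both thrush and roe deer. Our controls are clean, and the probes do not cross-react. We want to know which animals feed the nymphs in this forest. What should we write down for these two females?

For both, write "larval or nymphal meal, stage unresolved." You probably wanted to say that the first fed on a vole as a nymph. But she has eaten twice, and ticks digest slowly, inside their gut cells. DNA from her first meal can survive two molts, and in adults it can be found about as often as DNA from the second. Our blot may have caught the old meal and missed the recent one. Make that mistake across the collection, and the animals that feed larvae get undeserved credit for feeding nymphs.

For the second female, keep both hosts. They may be her two real meals, and neither signal intensity nor your expectations about deer can put them in order.

Now tabulate nymphs and adults separately, counting each host once per tick and dividing by total host detections. The questing nymphs tell you about larval hosts. For nymphal hosts, go and collect nymphs from animals.

The evidence here is slim, and laboratories disagree. Check your own assay on adults fed different blood at each stage.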